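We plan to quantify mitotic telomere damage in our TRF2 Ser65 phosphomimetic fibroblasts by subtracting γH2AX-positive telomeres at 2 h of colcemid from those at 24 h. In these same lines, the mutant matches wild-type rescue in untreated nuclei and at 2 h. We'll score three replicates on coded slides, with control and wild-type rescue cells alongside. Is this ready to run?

Scorer bias is the common objection to counting foci, and coding the slides answers it. What catches my eye is a timed baseline in a mutant of the protein that influences the timing. Some TRF2 substitutions apparently bring mitotic deprotection forward from its usual four hours, so subtraction removes part of the damage being sought.

An allele doing that would show extra foci at 2 h. Yours shows none, either then or in interphase, in the very cells you'll use, so there is no early excess to lose. These are the conditions in which the usual subtraction is reasonable. Go ahead, and report the 24 h minus 2 h difference as mitotic damage.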